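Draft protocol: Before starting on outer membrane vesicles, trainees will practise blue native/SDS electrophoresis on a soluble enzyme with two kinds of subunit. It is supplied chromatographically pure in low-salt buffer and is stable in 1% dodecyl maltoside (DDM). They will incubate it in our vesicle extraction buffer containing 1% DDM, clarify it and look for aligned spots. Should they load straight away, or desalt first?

Comments: Detergent might be feared to split the enzyme, but its stated stability covers that. The procedure does resemble a troublesome one, in which extraction dissolves unwanted bulk material that then escapes the spin and blurs the separation. Vesicle extracts can smear after just these steps, possibly from membrane lipid, and benefit from washing on an ultrafilter.

That requires something for the detergent to dissolve besides the protein. A pure soluble enzyme brings no membrane, so there is nothing to wash out, nor any excess salt to remove. Trainees should load directly:

1. Incubate the enzyme in the buffer on ice, and clarify.
2. Add Coomassie G-250 to about 0.25% just before loading.
3. Run both dimensions, and look for the two subunits one above the other.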